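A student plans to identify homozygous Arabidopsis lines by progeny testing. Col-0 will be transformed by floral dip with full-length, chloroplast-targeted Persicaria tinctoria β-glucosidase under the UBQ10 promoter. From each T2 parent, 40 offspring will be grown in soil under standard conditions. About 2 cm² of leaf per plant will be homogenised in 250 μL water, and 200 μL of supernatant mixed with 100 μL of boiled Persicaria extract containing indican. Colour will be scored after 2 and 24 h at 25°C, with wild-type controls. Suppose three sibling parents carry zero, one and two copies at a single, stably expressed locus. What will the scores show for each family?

The main biological concern is that a constitutive chloroplast glucosidase could impair growth and remove carriers from the families. It would have to cause substantial death or poor transmission to change the scores. That seems unlikely, since Arabidopsis makes no indican and most potential glucoside substrates are stored in vacuoles, away from the enzyme. Slightly smaller plants would still score correctly.

The reagents could also supply background activity. However, boiling inactivates Persicaria's own glucosidase while preserving indican, and Arabidopsis enzymes should cleave it poorly compared with the reporter. Your wild-type controls check both sources, particularly at 24 hours. Grinding in water helps by bursting the chloroplasts and releasing the enzyme into the supernatant, while air oxidises the indoxyl to indigo. Leaf pigments may tint the mixture but should not hide a clear positive.

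Expect no blue offspring from the zero-copy parent, about 30 blue and 10 negative from the one-copy parent, and all 40 blue from the two-copy parent. Positives should generally show by 2 hours and be clearer at 24. Score presence of colour, since intensity will not reliably distinguish one copy from two. A hemizygous parent would give 40 positives only about once in 100,000 families, so an all-blue family identifies a homozygote.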